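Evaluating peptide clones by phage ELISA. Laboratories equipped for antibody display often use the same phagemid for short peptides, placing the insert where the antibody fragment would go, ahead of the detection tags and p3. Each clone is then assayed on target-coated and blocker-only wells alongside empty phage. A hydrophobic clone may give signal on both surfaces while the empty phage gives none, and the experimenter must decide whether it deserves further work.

Such a clone should be retested on a minimal spacer before it is called nonspecific. Antibody vectors often put about 25 residues between insert and p3, and a selective peptide attached to this stretch can bind blocked wells. Because the effect requires both partners, empty phage and unrelated clones can be perfectly clean. Additional blockers and decoy proteins merely examine the same fusion again.

Rebuild the clone so that only three alanines separate peptide from p3. Inverse PCR removes the tags and intervening amber codon, and anti-phage detection works without them. Resist adding a flexible linker out of habit. Assay serial dilutions of both versions, matched for virion concentration, on target and blocker alone, and include both empty vectors.

Lower background with retained target binding justifies keeping the peptide and adopting the short vector. Unchanged background directs attention to plastic or blocker binding. Only loss of target binding calls for a longer spacer.

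Three alanines are a starting point supported by one peptide, one vector and milk blocking. They will not cure intrinsic stickiness and may be unsuitable for folded domains or recessed sites.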